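A peak 44 mass units too light can reveal that chlorine has replaced bromine in a synthetic product. On very electron-rich rings, the hydrochloric acid used to strip a protecting group can cause this exchange, probably because acid makes the original bromination reversible.

In plant analysis, an unbuffered extract is acidic enough to change arogenate into phenylalanine. Mutants that accumulate arogenate acquire the most false phenylalanine, so differences between genotypes are inflated in every replicate. Both procedures alter a vulnerable compound before anyone has looked at it.

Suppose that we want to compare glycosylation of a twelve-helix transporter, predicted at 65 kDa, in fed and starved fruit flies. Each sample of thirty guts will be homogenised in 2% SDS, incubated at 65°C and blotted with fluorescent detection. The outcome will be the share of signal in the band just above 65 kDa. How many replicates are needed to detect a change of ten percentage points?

The calculation presumes that the measured form existed before a harsh extraction. If extraction produces it, replication only makes the wrong quantity more precise. Heated SDS matches the acid in both examples, the helical protein matches the ring or arogenate, and the possible product is an aggregate.

In multipass proteins, that aggregate can be the strongest band, well defined and only about 25% above a glycosylated monomer that runs below prediction. The glycosylated share could thus be badly misjudged. The evidence for these sizes is narrow, so in flies this is a suspicion to test.

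Schedule a pilot before fixing the number, dividing tissue from each diet between two preparations. Treat one as planned. For the other, extract membranes overnight at 4°C in 1% dodecyl maltoside with protease inhibitors, clarify, and denature overnight in reducing SDS buffer at room temperature. An aggregate should gain at the monomer's expense in the heated lanes, whereas an unchanged upper band may be real. Next, identify glycoforms by glycosidase digestion of gentle extract denatured at 37°C, with a mock digest. Calculate the replicate number from how those bands vary among independent, gently prepared samples.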